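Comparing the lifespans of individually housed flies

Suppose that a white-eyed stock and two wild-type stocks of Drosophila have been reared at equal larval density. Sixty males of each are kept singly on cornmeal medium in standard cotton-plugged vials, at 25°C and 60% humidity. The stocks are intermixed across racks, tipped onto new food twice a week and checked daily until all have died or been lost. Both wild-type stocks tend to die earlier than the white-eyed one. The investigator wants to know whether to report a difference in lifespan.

Before interpreting survival records, consider whether the container could have produced the pattern. This is a real risk when flies spend weeks on moist food in film-sealed microplate wells. Condensed water gathers there and appears to cause accidental deaths, to which some stocks are more prone than others. Such plates should be replaced every 2–3 days, as increasing the well size does not rescue survival.

The flies in this example live in ordinary vials, whose cotton plugs let water vapor escape into the incubator. The sealed, wet enclosure behind that problem is absent. There is no reason to repeat the experiment on a different schedule, and the standard analysis applies.

First, make one record per fly, giving its stock, rack, age at last observation and fate. Count age from adult emergence. Flies that escaped or were crushed during tipping are censored on that day, which preserves the information that they had lived until then.

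Second, estimate survival separately for each stock. On each day with deaths, let n be the number at risk and d the number dying. Beginning at S = 1, update the estimate as

S(new) = S(previous) × (n − d)/n.

Plot these Kaplan–Meier curves together. The median lifespan is the first age at which S reaches one half or less, and it should be given with a confidence interval.

Third, test for an overall difference using the log-rank test. Follow it with the pairwise comparisons of interest, adjusting for their number. A Cox model can supply hazard ratios and account for rack, provided that the hazards are roughly proportional.

Finally, report the sex, diet, temperature, housing and number censored. If the tests support the apparent gap, conclude that these wild-type males are shorter-lived under the stated conditions. The stocks differ at many loci, so the result describes the stocks and cannot be assigned to the eye-color gene alone.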